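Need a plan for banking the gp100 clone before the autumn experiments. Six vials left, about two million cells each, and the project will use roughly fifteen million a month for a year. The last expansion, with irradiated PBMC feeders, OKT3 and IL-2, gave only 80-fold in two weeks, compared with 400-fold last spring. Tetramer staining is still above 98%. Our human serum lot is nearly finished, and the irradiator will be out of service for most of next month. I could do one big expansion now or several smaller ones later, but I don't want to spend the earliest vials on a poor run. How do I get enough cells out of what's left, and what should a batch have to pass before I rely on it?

I'd expand one vial now, then a second once you know the conditions work. You need 180 million cells, so aim for 300 million to cover thaw losses and testing. Even at 80-fold, two vials give up to 320 million, leaving the four earliest untouched.

1. Before the shutdown, irradiate and freeze pooled PBMCs from three donors, allowing extra for thaw losses.
2. Thaw your latest-passage vial. Seed 100,000 cells per upright T25 with 20 million feeders and 30 ng/ml OKT3 in 25 ml (400 million feeders per vial).
3. Add 50 IU/ml IL-2 on day 1, wash out OKT3 around day 5, and feed every two to three days, splitting above 1.5 million/ml.
4. Use the old serum, testing new lots in side flasks. Also try adding 5 million irradiated LCLs, which often improve yield.
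5. Freeze around day 14 in 5 to 10 million aliquots, plus small seed vials.

Release a batch when a test thaw, rested overnight, shows at least 80% viability, 95% tetramer positivity, negative mycoplasma and sterility tests, and a peptide EC50 within threefold of your reference. It should also recognise HLA-matched gp100-positive tumour cells and spare negative ones, since tetramer binding can outlast function.

If every condition stays below about 50-fold, suspect clone ageing and try one earlier vial. Sequence the TCR now as insurance.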